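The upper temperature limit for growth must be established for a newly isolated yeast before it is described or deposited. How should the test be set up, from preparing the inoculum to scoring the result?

Test growth at a series of fixed temperatures, first broadly and then in 1 to 2 °C steps around the limit.

Grow a purified isolate on YM or YPD agar for 24 to 48 hours at 25 °C, or cooler if it is cold adapted. Suspend cells in sterile saline to about OD600 0.1 and add 50 µL to 5 mL of prewarmed YM or YPD broth. Keep the inoculum light, since a heavy one can be mistaken for growth.

Incubate triplicates at 25, 30, 35, 37, 40, 42 and 45 °C, including uninoculated medium and a strain with a known limit. Covered circulating water baths give the best control. Check each with a calibrated thermometer in a dummy tube. Slants or sealed plates also work, but warm more slowly and can dry out.

Read at two to four days, then weekly for three weeks. Score growth as positive, weak, delayed or negative against the permissive control. Cells may divide a few times before arresting, possibly using enzymes and lipids made in the cooler preculture. Subculture doubtful tubes and the warmest positives at the same temperature, with an equally light inoculum, to confirm that growth continues. Returning negatives to 25 °C distinguishes inhibition from death.

Repeat the narrow series with a fresh inoculum. Report the highest temperature supporting sustained growth and the lowest preventing it, along with the medium and incubation time.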